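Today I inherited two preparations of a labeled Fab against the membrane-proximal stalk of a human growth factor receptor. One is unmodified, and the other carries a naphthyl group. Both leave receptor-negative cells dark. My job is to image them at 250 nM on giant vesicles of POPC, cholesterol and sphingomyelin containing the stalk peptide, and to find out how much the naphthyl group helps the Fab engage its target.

I should build about 3 mol% DSPE-PEG2000 into these vesicles. Without it, the naphthyl Fab may stick directly to the cholesterol-rich bilayer, and I would count that as stalk recognition. Those dark cells are probably protected by a sugar coat that bare vesicles lack, and PEG can play that part.

Because the figure comes from just one Fab, I will try 0 to 5 mol% without peptide and keep the smallest amount that lowers the conjugate to the unmodified Fab's background. Only then will I add the stalk peptide and compare them.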